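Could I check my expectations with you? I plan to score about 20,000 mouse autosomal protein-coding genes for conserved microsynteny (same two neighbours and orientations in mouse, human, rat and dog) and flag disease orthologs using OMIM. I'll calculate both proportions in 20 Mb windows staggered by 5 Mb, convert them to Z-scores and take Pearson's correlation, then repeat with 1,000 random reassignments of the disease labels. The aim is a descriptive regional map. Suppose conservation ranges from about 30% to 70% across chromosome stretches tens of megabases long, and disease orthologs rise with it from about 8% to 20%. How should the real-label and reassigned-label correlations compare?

If this map proved misleading despite a clean reassignment control, I would look first at something the shuffle leaves untouched, namely the window size. Windows can blur a pattern much smaller than themselves, but your supposed variation extends over tens of megabases, which 20 Mb windows can resolve. An average window holds roughly 165 genes, giving sampling noise of about three percentage points in the disease proportion, against a twelve-point range. At 2 Mb, with about 16 genes, that noise would be around nine points. The correlation would weaken there because of noise, which would not undermine the regional pattern.

The other thing the shuffle cannot reveal is why the two proportions move together. Rodent-expanded gene families tend to lack both conserved neighbours and human disease orthologs, so they could contribute appreciably. They also cluster, making freely shuffled labels a somewhat narrow null. That would matter for a claim that conserved order itself favours disease genes, but such regions are a legitimate part of a descriptive map. The null would also have to be several times wider to swallow a trend of the size you describe. Gene density does not automatically create a correlation here, since you are using proportions and shuffled labels have the same expected proportion in every window.

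I would expect a clearly positive real-label correlation, roughly 0.5 to 0.8 depending on how much of the genome lies near the ends of those ranges. The reassigned-label correlations should centre on zero, with most between about −0.2 and +0.2, reflecting roughly 120 independent windows' worth of data. Converting to Z-scores will not alter Pearson's correlation. The real value should probably exceed all 1,000 reassignments, giving an empirical p of about 0.001, and you can report that conservation and disease-ortholog proportion rise together at this regional scale.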